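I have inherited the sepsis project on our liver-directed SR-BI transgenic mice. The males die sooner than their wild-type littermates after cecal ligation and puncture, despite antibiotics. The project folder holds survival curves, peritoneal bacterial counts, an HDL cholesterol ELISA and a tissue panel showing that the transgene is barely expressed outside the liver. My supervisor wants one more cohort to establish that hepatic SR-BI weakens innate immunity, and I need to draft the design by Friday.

Repeating the two-group comparison won't establish that. Mouse adrenals stock their cholesterol from HDL, and extra SR-BI in the liver can leave them almost empty, probably by diverting the supply. Our mice could be dying from too little corticosterone. The tissue panel cannot exclude this, and plasma HDL won't tell me what the glands hold.

First, I'll stain adrenal cryosections with Oil Red O at baseline and 24 hours after surgery, using about five mice per group. The readout is 100 × droplet area / cortical area. Sections may be nearly blank, so I need a counterstain to outline the cortex and wild-type tissue in every batch.

Second, I'll compare corticosterone between genotypes during sepsis, with about eight mice each. It can rise from baseline and still fall short.

Third, and most important, the survival cohort needs four arms, with steroid and vehicle in both genotypes. Immediately after surgery, I'll inject 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously, in 20 mL/kg saline containing 3% dimethyl sulfoxide. Half doses follow daily for four more days, and I'll track survival to day seven. Somewhat under twenty mice per arm can reveal a large rescue, but a genotype-by-treatment interaction needs more. A glucocorticoid-only arm would show whether that drug suffices.

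Finally, I'll judge each steroid arm against vehicle in the same genotype. Steroids can harm controls, so the treated curves could meet without a single transgenic being saved. If transgenics improve over their own vehicle arm, that suggests an adrenal contribution, provided the lipid and hormone results agree, since steroids also damp inflammation directly. No improvement would send me toward other mechanisms.

The evidence behind this is thin and limited to males with early, antibiotic-treated sepsis, so these checks must decide the matter for our line. The immune claim waits until then.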